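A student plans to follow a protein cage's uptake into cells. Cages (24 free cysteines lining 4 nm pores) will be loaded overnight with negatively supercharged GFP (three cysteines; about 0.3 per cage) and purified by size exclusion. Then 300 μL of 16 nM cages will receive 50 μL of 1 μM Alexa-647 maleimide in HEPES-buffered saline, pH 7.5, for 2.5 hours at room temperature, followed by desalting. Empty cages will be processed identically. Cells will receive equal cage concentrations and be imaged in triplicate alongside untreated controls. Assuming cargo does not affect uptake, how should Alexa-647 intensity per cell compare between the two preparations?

Let's follow the dye. We add 50 pmol to 4.8 pmol of cages, giving about ten dyes per cage for 24 cysteines. Dye is therefore limiting. Each molecule can react with a cage thiol, react with cargo, or remain free, perhaps after hydrolysis. Desalting removes the free fraction, and both preparations face the same buffer and reaction time.

Could GFP take enough dye to matter? The dye can probably pass through 4 nm pores, but 0.3 GFP per cage supplies only 0.9 cysteines against the cage's 24. Even if all were equally reactive, they would take under 4% of the label, and some are probably buried. To take a fifth, they would need to be about seven times as reactive as the exposed pore cysteines. Moreover, they would mostly redistribute a limited dye supply. Unencapsulated GFP has already been removed by size exclusion, so labelled cargo travels through desalting and into cells with its cage. Any later release involves only that small share of the signal.

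Could the negative GFP repel the negative dye and reduce labelling? At least 70% of the cages contain no GFP, and saline screens charges over roughly a nanometre, so any average effect should be small. Finally, at the microscope, red excitation does not excite GFP, and dye self-quenching should be similar at similar labelling densities.

With equal cage concentrations and equal uptake, we expect essentially the same Alexa-647 intensity per cell for loaded and empty cages, after subtracting untreated background. Any cargo-related difference should be roughly a few percent at most.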